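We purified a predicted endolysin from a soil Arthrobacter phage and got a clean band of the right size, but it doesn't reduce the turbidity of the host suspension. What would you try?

My first bet is the assay conditions, because many lysins are very sensitive to salt and to the state of the cells. I'd try these in order.

1. Use washed, early log cells at an OD600 of about 0.8 in 20 mM buffer at 25 to 30 °C. Compare pH 5.5, 7 and 8.5 with 0 and 150 mM NaCl, using 10 and 100 µg/ml enzyme. Read for three hours and again overnight, since some lysins lag before clearing starts, especially when dilute or in an unfavourable buffer.
2. Test autoclaved, washed cells or crude walls, since surface polymers can block access. Clearing here means the enzyme works.
3. Dialyse out imidazole and any EDTA, then try 10 to 50 µM zinc or 1 mM calcium in HEPES. Separately, add 1 to 10 mM DTT to the reaction if you predict a catalytic cysteine.
4. Compare fresh crude lysate with empty-vector lysate. Activity only in the lysin extract points to damage during purification.

Most of this fits on one plate, with buffer-only controls and lysozyme or mutanolysin as a positive control. Add 0.1% Triton X-100 to all wells at the end, since cells with damaged walls sometimes stay turbid until the membrane breaks.

If everything is negative, run a zymogram on host cells, recheck the sequence and start codon, and move the tag and express at 18 °C. Also look for a neighbouring gene encoding a second lysin component.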